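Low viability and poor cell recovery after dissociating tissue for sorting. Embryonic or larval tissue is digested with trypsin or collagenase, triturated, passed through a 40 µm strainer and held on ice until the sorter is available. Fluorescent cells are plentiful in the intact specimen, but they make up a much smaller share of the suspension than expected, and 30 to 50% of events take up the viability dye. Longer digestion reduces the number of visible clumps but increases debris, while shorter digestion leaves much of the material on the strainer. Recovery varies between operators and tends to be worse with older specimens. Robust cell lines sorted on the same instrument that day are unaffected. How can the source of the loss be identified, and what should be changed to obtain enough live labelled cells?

The labelled cells are most likely dying from harsh digestion and trituration, with others left in undigested tissue, especially in older specimens. Healthy cell lines make a sorter fault unlikely, though primary cells tolerate less pressure.

To locate the loss, count live fluorescent cells per starting specimen after digestion, trituration, straining and holding, and inspect the strainer under fluorescence. Bright clumps mean incomplete release, a drop after trituration means shear, and a decline on ice means the wait. Dying cells leak fluorescent protein, so they may appear unlabelled.

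Dissect away unwanted tissue, mince older specimens and remove any yolk. Compare the current enzyme with papain for neural tissue, or Liberase for matrix-rich tissue, sampling every five to ten minutes. Choose by live labelled yield, and standardise timing and stroke count using wide-bore, BSA-coated tips. Every ten minutes, move released cells into cold buffer with 10% serum and keep digesting only the remainder.

Spin at 300 g for five minutes and resuspend in EDTA-free buffer with 1% BSA, magnesium and DNase I to limit clumping. Pre-wet and rinse the strainer. Sort within 30 minutes through a 100 µm nozzle at about 20 psi into medium with serum, checking that the scatter gates include the labelled cells.

If recovery stays poor, try cold-active protease, pool more specimens or, for RNA work, sort nuclei carrying a nuclear label.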